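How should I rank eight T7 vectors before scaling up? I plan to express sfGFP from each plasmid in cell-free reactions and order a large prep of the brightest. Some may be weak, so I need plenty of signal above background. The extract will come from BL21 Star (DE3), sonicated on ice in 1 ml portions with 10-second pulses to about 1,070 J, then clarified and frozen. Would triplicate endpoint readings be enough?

Before freezing that extract, give it a run-off. Hold the clarified lysate at 37°C for 1 hour, centrifuge at 12,000 RCF for 10 minutes at 4°C, and freeze the supernatant.

People normally omit this for T7 expression in BL21 Star, but 1,070 J/ml is enough to over-sonicate the cells, and that lysate makes more protein with run-off than without it. Freezing directly would cost you signal, which matters most when you are trying to separate weak vectors from background. Replicates can't restore that signal.

Run-off may not win back everything, so if you are free to change the sonication, stop at about 540 J/ml and freeze straight after clarifying. That generally gives high yields in this strain with less work.

Triplicates are a reasonable start for the ranking. Pool the extract so that every vector sees the same material, use equal molar amounts of plasmid, and subtract a no-DNA blank. If the energy stays at 1,070 J, do the run-off on the whole pool first, and then choose your vector.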